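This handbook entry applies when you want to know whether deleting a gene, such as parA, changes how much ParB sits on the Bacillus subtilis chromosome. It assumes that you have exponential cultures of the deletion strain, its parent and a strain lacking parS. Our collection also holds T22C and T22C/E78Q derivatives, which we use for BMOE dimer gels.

1. Skip the dimer gel. Much chromosome-associated ParB apparently has an open gate, so T22C barely cross-links even with all parS sites present.
2. Keep hydrolysis normal. E78Q closes largely without parS, so its strong dimer overstates loading.
3. Perform ChIP-qPCR with anti-ParB serum, because this measures association directly.
4. Divide recovered DNA by input at each parS site, its flanks and a distant locus, so that altered spreading is visible.
5. Compare the deletion with its parent, using the strain lacking parS to define background.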